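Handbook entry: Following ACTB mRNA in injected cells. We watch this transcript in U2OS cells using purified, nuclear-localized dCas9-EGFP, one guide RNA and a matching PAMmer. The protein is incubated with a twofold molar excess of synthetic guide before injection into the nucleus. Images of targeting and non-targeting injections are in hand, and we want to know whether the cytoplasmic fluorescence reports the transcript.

1. Keep the preparation unchanged. Guide runs short when one U6 cassette must supply abundant CMV-driven dCas9, which calls for three to six cassettes and less protein. Here the protein is preloaded with excess guide, so that remedy is unnecessary.
2. Divide mean cytoplasmic by mean nuclear intensity, subtracting background from each, because bound dCas9 follows mRNA out of the nucleus.
3. Compare with the non-targeting injections, since targeting should raise this ratio.
4. Check colocalization with smFISH, because relocation alone does not establish which RNA is bound.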